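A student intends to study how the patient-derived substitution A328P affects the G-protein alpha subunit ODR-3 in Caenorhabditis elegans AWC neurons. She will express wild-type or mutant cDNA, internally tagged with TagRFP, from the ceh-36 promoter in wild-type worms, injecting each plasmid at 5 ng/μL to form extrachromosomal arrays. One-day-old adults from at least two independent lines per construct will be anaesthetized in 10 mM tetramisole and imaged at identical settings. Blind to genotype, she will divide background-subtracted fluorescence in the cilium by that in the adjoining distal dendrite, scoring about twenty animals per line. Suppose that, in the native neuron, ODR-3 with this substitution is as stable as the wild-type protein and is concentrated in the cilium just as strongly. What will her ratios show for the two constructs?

The concern I would weigh most is that multicopy arrays could make more ODR-3 than the neuron can deliver to its cilium, leaving the excess in the dendrite. However, 5 ng/μL is a modest injection concentration, and both constructs share the same promoter and dose. If the proteins are equally stable and equally well targeted, any overload should lower both ratios similarly. To create a false mutant defect, the mutant lines would need consistently higher expression in a saturating range, or the substitution would need to cause a weakness that appears only under excess load, such as greater dependence on a limiting chaperone. Both are possible, but nothing here points to either. Independent lines help with the first, and her images will show whether the ratio falls in brighter cells.

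The tag could also affect targeting. G-alpha subunits depend on N-terminal lipid modification for membrane association, and an internal insertion preserves that terminus. Since both constructs carry the same insertion, a modest tag effect should be shared. A large effect specific to A328P would require an additional interaction between tag and substitution, which there is no particular reason to expect.

Finally, a mutant that altered signalling might change the shape of the AWC cilium and thus its measured fluorescence. These worms retain endogenous ODR-3, so a simple loss of function should leave the cilium intact. A dominant effect strong enough to distort the ratio would probably be visible as abnormal morphology.

On your supposition, she should see ciliary enrichment with both constructs, with cilium-to-dendrite ratios above one and broadly overlapping distributions. Individual animals and lines will vary, but there should be no consistent reduction for A328P. That would correctly indicate preserved ciliary localisation, while leaving open whether the mutant signals normally.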